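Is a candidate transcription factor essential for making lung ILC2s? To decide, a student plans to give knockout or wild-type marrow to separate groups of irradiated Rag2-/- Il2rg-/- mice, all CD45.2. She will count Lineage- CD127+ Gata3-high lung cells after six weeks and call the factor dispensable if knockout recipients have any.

The gate records phenotype, so its count is N = D + H, donor cells plus host cells. In some colonies, untreated hosts have a few such lung cells, lacking ST2 and CD25. Hence a complete block, D = 0, can still give N > 0.

Because laboratories find different backgrounds, she must measure H in identically irradiated, ungrafted mice. If those cells lack both markers, requiring ST2 and CD25 gives a working count of mature donor ILC2s. Knockout cells might lack the markers too, so she should genotype any marker-negative or near-background population before calling the factor dispensable.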